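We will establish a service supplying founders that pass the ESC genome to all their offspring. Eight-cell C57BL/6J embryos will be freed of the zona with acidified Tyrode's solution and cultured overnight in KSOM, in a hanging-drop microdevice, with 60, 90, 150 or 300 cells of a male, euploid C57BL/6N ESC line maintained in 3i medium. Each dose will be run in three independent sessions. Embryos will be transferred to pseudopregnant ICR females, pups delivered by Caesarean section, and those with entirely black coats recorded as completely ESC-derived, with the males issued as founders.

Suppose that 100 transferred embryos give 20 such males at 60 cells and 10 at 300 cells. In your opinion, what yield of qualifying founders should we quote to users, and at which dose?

Let's start with why coat scoring normally works. We put ESCs from a pigmented strain into a host of a different colour, often albino, and any host contribution to the coat shows up as patches. The method depends on that contrast.

Now let's write down our strains. The C57BL/6N ESCs give black fur, and so do the C57BL/6J host embryos. A completely ESC-derived pup, a partial chimera and a pup with no ESC contribution will all be black. The albino ICR females only carry the pregnancies, so they supply no contrast. Selecting males doesn't rescue us, because about half the host embryos are male already. If 40 of 100 embryos reached term with no ESC incorporation whatever, we would expect about 20 black males, which is our entire better result.

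That also undoes the dose comparison. Twenty versus ten might mean that 60 cells make more founders, or merely that more host-derived pups survive at the lower dose.

Would host cells also hide in the germline with a proper colour marker? They could, since fur reports on melanocytes. With eight-cell hosts and a completely ESC-coloured coat, that would usually be a modest residual risk. Here the coat excludes nothing, and some issued males could transmit no ESC genome at all.

So we can't quote a founder yield or choose a dose from these figures, which are only 20% and 10% yields of black males. We should repeat the dose series with albino hosts, such as ICR or albino B6, and test-mate fully black males to albino females, where any albino offspring reveals host-derived sperm. For existing males, we can quantify substrain markers, such as the Nnt deletion carried by 6J, in tissues and sperm, and confirm by genotyping offspring. We then quote verified, fertile founders per 100 embryos transferred, at whichever dose performs best on that measure.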